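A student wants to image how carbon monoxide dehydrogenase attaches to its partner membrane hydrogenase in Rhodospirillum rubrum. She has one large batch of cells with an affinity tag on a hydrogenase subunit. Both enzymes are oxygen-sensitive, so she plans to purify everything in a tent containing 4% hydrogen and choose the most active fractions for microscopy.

Conditions that protect cofactors need not preserve subunit contacts.

**Why might her plan fail?** Hydrogen can reduce the complex. E. coli formate hydrogenlyase stays active under hydrogen but sheds FdhF, whereas air retains some. Whether her enzyme behaves similarly is unknown.

**What should she do first?** She should split one batch, purify in the tent and in air with matched lysis and buffers, and compare ratios of dehydrogenase to tagged subunit.

**Which preparation should she image?** She should choose the one retaining more dehydrogenase, even if less active, and report any air exposure, which may damage metal sites.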